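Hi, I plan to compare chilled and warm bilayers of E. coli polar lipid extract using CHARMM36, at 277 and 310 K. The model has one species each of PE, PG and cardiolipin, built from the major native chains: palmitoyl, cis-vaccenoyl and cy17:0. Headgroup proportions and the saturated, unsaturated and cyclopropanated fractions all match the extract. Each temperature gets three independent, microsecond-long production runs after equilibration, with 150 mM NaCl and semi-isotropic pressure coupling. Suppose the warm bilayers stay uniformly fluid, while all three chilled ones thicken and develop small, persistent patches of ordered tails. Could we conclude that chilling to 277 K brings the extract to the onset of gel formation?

The first step is to establish what the simulations would show. Thickening alone is uninformative, because fluid bilayers also thicken on cooling. Persistent ordered patches are better evidence, and their appearance in three independent cold runs but no warm ones makes a chance fluctuation unlikely. The salt and pressure coupling are conventional. A microsecond may be too short to complete a transition, but incipient ordering of the model is a reasonable reading.

The next step is to ask whether the extract would order at the same temperature. Matching headgroup proportions and chain classes constrains average fluid properties well, but gel formation depends on individual molecular species, including their chain lengths and which chains are paired. The extract contains many species, among them low-melting ones with palmitoleoyl or two unsaturated chains. In the model, roughly three quarters of the molecules are a single PE.

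That difference bears directly on the observation. PE with one palmitoyl and one kinked chain can melt well above 277 K, as POPE does at about 298 K. A bilayer dominated by one such species could form ordered patches largely because that lipid is below its own melting point. Chain diversity could frustrate this packing in the extract, or a minority of high-melting species could start ordering at a higher temperature. Results differ between labs on whether simplified mixtures really are too ordered. Replicates cannot reveal either effect, since they share the same composition. Nor can CHARMM36 be assumed to place this transition within a few kelvin, and small patches might be the slowly growing start of much more extensive freezing.

The extract may really be partly ordered at 277 K, but there is a substantial risk that the apparent onset belongs to the chosen three lipids, so the conclusion does not follow. The result should be reported as cold-induced ordering in the model, with any claim about the extract's onset resting on calorimetry of the extract in matching salt.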